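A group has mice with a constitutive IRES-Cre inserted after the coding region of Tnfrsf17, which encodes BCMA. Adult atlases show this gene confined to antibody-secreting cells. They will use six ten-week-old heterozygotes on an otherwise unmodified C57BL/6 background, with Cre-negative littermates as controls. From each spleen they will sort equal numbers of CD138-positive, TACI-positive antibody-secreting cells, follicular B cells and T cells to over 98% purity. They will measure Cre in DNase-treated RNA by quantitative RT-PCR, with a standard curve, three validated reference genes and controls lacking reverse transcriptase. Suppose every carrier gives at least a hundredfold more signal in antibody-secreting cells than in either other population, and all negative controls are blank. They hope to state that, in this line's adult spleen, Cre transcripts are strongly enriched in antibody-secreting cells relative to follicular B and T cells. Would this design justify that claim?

Every cell in a carrier contains the Cre sequence in its genome, and PCR will amplify that DNA as readily as cDNA. DNase treatment and blank reactions lacking reverse transcriptase exclude it as a meaningful source of signal. The primers might also amplify some unrelated transcript abundant in antibody-secreting cells, but that product would appear in the same population from Cre-negative littermates, and those samples are blank. The signal can therefore be attributed to Cre-containing RNA.

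Is the comparison fair between such different cells? Antibody-secreting cells contain much more RNA than resting lymphocytes, and much of their messenger RNA encodes immunoglobulin, so equal cell numbers do not guarantee equivalent input. Normalizing to three validated reference genes addresses this, while the standard curve establishes amplification efficiency and the usable range. Residual differences in reference expression might shift the ratio severalfold, but are very unlikely to create a hundredfold difference in all six mice. If the B and T cell signals fall below the quantifiable range, the enrichment simply becomes a lower bound.

Imperfect sorting mostly works against the claim. A few antibody-secreting cells among the follicular B or T cells would raise their signal and reduce the measured enrichment. For contaminants to explain the high signal instead, they would have to supply nearly all of it while making up under 2% of the sorted sample, and the atlases suggest no other cell type that could do so.

Because this Cre is constitutive, brief expression in a precursor could permanently recombine a floxed allele in descendants that no longer express it. That possibility would matter for lineage tracing or selective deletion. These mice carry no floxed allele, however, and the statement concerns only transcripts present in three adult splenic populations. Nor does it assume that the insertion faithfully follows Tnfrsf17, since Cre RNA is measured directly.

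Given the supposed results, the design justifies the claim as worded, with high confidence in strong enrichment and less in its exact magnitude. No additional experiment is needed.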